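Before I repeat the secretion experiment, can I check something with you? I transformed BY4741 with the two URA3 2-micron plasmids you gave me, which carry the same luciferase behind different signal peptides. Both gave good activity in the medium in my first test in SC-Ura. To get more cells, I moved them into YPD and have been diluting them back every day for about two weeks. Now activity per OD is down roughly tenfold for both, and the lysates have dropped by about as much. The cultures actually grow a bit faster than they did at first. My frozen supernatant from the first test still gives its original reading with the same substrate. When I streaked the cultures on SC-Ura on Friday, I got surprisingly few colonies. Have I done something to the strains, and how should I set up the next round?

Your cultures have almost certainly lost the plasmids from most cells, which is easily fixed. YPD supplies uracil, so nothing selects for URA3, and cells that drop the plasmid grow faster and take over. That explains the few colonies on SC-Ura and the matching fall in medium and lysate. Your frozen sample shows the assay is fine.

To confirm it, plate equal dilutions on YPD and SC-Ura, aiming for about 200 colonies on YPD. The ratio gives the fraction still carrying plasmid, and I'd expect around a tenth or less. You can start the next round meanwhile:

1. Streak an early glycerol stock on SC-Ura, or retransform. Friday's colonies probably work too, but two weeks of passaging may have favored low expressers.
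2. Pick three or four independent transformants per construct, since 2-micron copy number varies, and freeze them in 15% glycerol.
3. Use SC-Ura with 2% glucose for both precultures and the experiment, starting from a recent plate each time. For more cells, increase the volume.
4. Inoculate at an OD600 of about 0.1, grow at 30 °C, and harvest both constructs at the same density, with an empty-vector control.
5. Measure medium and lysate activity per OD. The secreted fraction helps you compare signal peptides despite differences in copy number.

SC acidifies as cells grow, which can harm secreted enzymes, so consider buffering it to about pH 6 with 50 mM MES. Compare samples only within the same medium, because it affects luciferase readings.

If you need richer conditions, try synthetic medium with 0.5 to 2% casamino acids plus tryptophan, which still selects for URA3. A single overnight in YPD from a selective preculture is also usually tolerable. For prolonged growth in YPD, integrate both constructs at the same locus, accepting a lower but steadier signal.

If fresh transformants in SC-Ura also give low activity, check the plasmid preps by digest or sequencing.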